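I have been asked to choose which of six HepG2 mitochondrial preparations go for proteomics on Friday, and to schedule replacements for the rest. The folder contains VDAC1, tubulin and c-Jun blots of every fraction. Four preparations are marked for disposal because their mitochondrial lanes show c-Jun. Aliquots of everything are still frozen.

I can't choose samples on that basis. HepG2 mitochondria carry c-Jun of their own, so I could be throwing away clean material. Jun-D would mislead me in the same way.

I'll keep all six and blot equal protein from their fractions for histone H3, which tracks nuclear chromatin. Provided the nuclear lanes are strong, I'll send preparations showing little or no mitochondrial H3 on a long exposure, along with enriched VDAC1 and faint tubulin. A c-Jun band won't disqualify any of them. Replacements can wait for that blot.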